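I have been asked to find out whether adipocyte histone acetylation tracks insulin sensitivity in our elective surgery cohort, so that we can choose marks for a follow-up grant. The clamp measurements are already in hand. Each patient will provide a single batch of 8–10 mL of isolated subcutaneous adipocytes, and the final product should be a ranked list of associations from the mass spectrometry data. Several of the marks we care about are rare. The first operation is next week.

My ranking depends on detecting rare peptides in every patient, so histone recovery comes first. If I isolate nuclei, I could lose half or more of the material, unevenly across patients. Weak signals would drop out, and I might mistake preparation differences for biology.

I will therefore homogenize whole, drained cells in 0.33 M sulfuric acid, using five immediate Dounce strokes. The fat can wait, because it floats off in 10 minutes at 250 × g. I must keep both the sediment and the watery layer, recombine them and rotate for 2 hours at 4°C. An hour at 100,000 × g, also at 4°C, gives the supernatant to precipitate with 25% trichloroacetic acid. It should be mostly histone, since acid leaves most nonbasic proteins insoluble.

Early acidification might also protect acetyl marks from enzymes, but that is unproven. The acid volume is uncertain too. I will start at one cell volume on spare material and blot H3 and H2B against matching cell equivalents of whole cells before committing patient samples.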